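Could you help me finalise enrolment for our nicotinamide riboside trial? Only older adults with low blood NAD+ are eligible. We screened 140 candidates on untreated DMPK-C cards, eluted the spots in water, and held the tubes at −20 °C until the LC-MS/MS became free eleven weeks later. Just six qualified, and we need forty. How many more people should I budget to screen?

Hold the budget, because you may have rejected eligible people. NAD+ declines on cards but can climb roughly 1.5- to 2.7-fold in frozen water eluates, so those high readings cannot exclude deficiency. The increase is too variable to divide out.

Resample your candidates on guanidinium-coated cards, refrigerate them and extract promptly. Run the eluates immediately, or add two volumes of acetonitrile before freezing. Evidence in deficient people is lacking, so confirm that stored aliquots, including low ones, read within 85–115% of fresh values. Then divide the places still unfilled by the new eligible fraction to estimate further screening.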